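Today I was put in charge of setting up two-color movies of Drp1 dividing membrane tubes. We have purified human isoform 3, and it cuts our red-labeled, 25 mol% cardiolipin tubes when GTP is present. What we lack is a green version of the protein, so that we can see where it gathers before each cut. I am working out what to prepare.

Most people would put Alexa 488 maleimide on the cysteines, dilute with unlabeled Drp1 and confirm cutting. But about one dye per monomer can wipe out lipid-stimulated GTPase activity, and the unlabeled protein would keep cutting and conceal the loss.

So my probe has to perform unaided. It must remain on tubes after a ten-minute incubation and a wash. I will also measure its phosphate release by malachite green with and without 25% cardiolipin liposomes, comparing absolute rates with wild type. If liposomes leave the rate about unchanged, I will discard it.

BODIPY-FL iodoacetamide is a candidate because it can spare stimulation, though it may cause aggregation. Monomeric EGFP is another, though it weakens Drp1 at either terminus. Labs report conflicting results, including on which terminus is better, so I will try both myself.

If the C-terminal fusion passes, I will start with 0.5 µM of it and 0.5 µM unlabeled Drp1. I will reduce its share if the mixture cuts a smaller fraction of tubes than wild type at matched radii.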